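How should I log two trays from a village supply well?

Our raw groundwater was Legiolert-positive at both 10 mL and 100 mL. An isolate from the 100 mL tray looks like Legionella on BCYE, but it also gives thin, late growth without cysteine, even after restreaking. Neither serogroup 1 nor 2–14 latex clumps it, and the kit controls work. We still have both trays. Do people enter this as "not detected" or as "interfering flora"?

Neither entry is justified yet. Log it as presumptive L. pneumophila. Weak, persistent growth without cysteine and negative latex can occur together in this species, so closing the sample now could lose a real detection. Nobody knows how widespread such strains are, and the pattern alone proves nothing, so you need species identification.

The quickest route uses the trays you kept. Spin 1 mL of positive well fluid at 13,000 × g for two minutes, resuspend the pellet in 200 µL of water, and heat it at 95°C for ten minutes. Put 1 µL into a 10 µL mip qPCR reaction. Alternatively, submit your isolate for MALDI-MS in duplicate and accept an identification if at least one score exceeds 2.00.

If either method finds L. pneumophila, report it as confirmed and mention the plate and latex results. If not, try the remaining positive wells, including those in the 10 mL tray, since competitors may interfere at larger volumes. Only when those fail too should you enter a false positive, ideally with the cross-reacting organism identified.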